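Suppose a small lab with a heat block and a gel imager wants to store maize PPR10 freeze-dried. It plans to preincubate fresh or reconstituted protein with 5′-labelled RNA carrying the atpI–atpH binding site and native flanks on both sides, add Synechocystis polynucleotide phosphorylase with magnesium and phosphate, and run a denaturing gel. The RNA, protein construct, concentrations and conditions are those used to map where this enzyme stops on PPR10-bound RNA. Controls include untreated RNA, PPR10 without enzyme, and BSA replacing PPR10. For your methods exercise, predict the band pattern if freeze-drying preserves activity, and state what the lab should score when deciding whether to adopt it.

With magnesium and phosphate, polynucleotide phosphorylase degrades RNA from the 3′ end. Bound PPR10 blocks its progress, so the enzyme removes the downstream flank and stalls near the 3′ edge of the binding site. The upstream flank and 5′ label remain. Active PPR10 therefore gives a discrete band or tight cluster, shorter than the input but longer than the footprint alone. Because the RNA, construct and conditions match the mapping experiment, the stop should fall at the mapped position.

Untreated RNA and PPR10 without enzyme should both remain full length, with the latter exposing any contaminating nuclease. The BSA lane should show degradation to small products without the PPR10-dependent band, which distinguishes protection from stalling at RNA structure. Surviving full-length RNA is not a measure of PPR10 activity, since it could simply mean that the nuclease was inhibited.

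The remaining issue is whether band intensity reports how much protein survived. Mapping a stop calls for nearly complete occupancy, normally achieved with protein well above both the RNA concentration and the dissociation constant. A storage test needs occupancy to fall when active protein is lost. The actual concentrations are not given, but PPR10 binds this site tightly, so saturation is likely. With an illustrative tenfold excess, a preparation that had lost 80% of its activity could still protect nearly all the RNA and look identical to fresh protein.

Preserved activity thus predicts the same shortened band in the fresh and reconstituted lanes, but a match at the mapping concentration alone risks passing a badly damaged preparation. The lab should run matched twofold dilutions of both, extending to where protection fades, and score the fraction of input label in the stop band. Freeze-drying should be adopted if similar amounts of fresh and reconstituted protein give half-maximal protection.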